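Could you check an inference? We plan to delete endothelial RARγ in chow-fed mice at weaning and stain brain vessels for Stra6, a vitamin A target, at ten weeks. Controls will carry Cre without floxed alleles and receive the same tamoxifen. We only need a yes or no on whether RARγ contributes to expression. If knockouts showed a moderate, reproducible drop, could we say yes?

The obvious objection is a side effect of tamoxifen or Cre, but your controls share both.

What caught my eye is that the gene will be active before you remove its regulator, and established states often fade slowly. Chow induces Stra6, and staining can remain weeks after deletion, probably because the protein lasts. Someone measuring the degree of dependence would therefore underestimate it, and should withhold vitamin A until after deletion and then restore it.

To mislead you, though, that remainder would have to hide the difference completely or be read as evidence of independence. You are supposing a clear drop, and asking only whether the receptor contributes. Leftover expression can narrow the gap between genotypes, but it can't open one. Keep your chow and your schedule, and if the drop appears, report that RARγ contributes to Stra6 expression.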